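Splicing reporters are built to reveal whether a short sequence changes where RNA is cut and joined. Each candidate is judged against a "neutral" insert. If that insert contains an overlooked suppressing motif, true suppressors look inactive. The difficulty is general, since any activity in a reference gets subtracted from everything compared with it.

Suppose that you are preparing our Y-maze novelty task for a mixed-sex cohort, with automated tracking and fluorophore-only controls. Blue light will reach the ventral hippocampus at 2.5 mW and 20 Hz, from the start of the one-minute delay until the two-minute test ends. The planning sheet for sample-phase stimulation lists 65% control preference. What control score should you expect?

Here too, the reference is called neutral because one known source of activity is missing. Others may remain, and can mimic the treatment. Mice without opsin can still see, and the flashes are probably their counterpart of the hidden motif. A lowered control score would make disruptive stimulation look ineffective.

Light that leaves preference intact when given during sampling can reduce it to chance when given during the delay and test. Plan for 50–55% until you have data for this schedule.

1. Cover the connector and implant, and accustom mice to flashes outside the maze. Both measures are unproven.
2. Run separate tethered, opsin-free pilot groups with no light and with each schedule.
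3. If delay-plus-test preference clearly exceeds 50%, calculate power from it.
4. Otherwise, consider novel-object recognition for the retrieval question.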